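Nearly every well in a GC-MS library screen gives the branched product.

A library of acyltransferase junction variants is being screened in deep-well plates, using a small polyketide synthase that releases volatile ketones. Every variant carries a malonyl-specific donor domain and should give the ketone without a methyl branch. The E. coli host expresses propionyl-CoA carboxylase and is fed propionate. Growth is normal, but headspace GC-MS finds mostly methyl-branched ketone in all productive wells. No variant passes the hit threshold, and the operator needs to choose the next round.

Suspect the substrate supply that all the wells share. The unbranched-to-branched ratio is approximately the module's selectivity times the ratio of malonyl-CoA to methylmalonyl-CoA. Propionate enlarges the methylmalonyl-CoA pool, while the host keeps malonyl-CoA low. Useful variants can therefore make twenty or thirty times more branched product, and a threshold applied to these plates would reject them. Rescreen before redesigning the library.

1. Build a host that can use external malonate. Integrate Rhizobium trifolii matC, encoding the importer, and matB, encoding the CoA ligase, at a neutral site under lacUV5. Malonate alone is largely ineffective.
2. Pilot a few productive variants in both the old and new hosts, with and without malonate.
3. Use rich defined medium. When the OD600 reaches 0.6, cool to 18 °C and add 0.1 mM IPTG, 20 mM propionate and, where assigned, 20 mM neutralized sodium malonate. Incubate for six days with your normal precautions against ketone loss.
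4. Titrate malonate while holding propionate fixed. Choose a dose that improves titre without slowing growth too much.
5. Calibrate both ketones, and log their titres, molar ratio, host and feed. Confirm that the unbranched ketone itself increases and that the increase requires both the genes and malonate.
6. If the ratio stays put, check malonyl-CoA by LC-MS. Alternatively, express RppA in parallel wells and read its product, flaviolin, at 340 or 520 nm. Turn to folding or ketosynthase gatekeeping once a rise is confirmed.
7. Rescreen the library with supplementation and select hits from those plates. Label variants tested only with propionate as undetermined.

Shifts above a hundredfold are possible, but they are not established for every domain, so use the pilot to set your threshold. Leave native malonyl-CoA synthesis intact. Shutting it down with a bioH deletion and biotin-free medium is unnecessary and would also disable propionyl-CoA carboxylase.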